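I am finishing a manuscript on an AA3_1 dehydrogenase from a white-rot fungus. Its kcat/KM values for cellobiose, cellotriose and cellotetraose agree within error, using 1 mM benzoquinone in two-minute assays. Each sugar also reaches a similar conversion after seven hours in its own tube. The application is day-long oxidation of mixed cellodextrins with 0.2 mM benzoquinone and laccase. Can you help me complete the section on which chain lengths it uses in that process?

Single-substrate constants and time courses describe an enzyme with no choice of sugar, and their agreement does not guarantee equal consumption in a mixture. An AA3_1 enzyme can favor longer chains more than those data imply. Support for this is thin and the mechanism is unresolved, so your section needs its own competition experiment.

Combine the three sugars at 5 mM each with your process benzoquinone concentration and a threefold excess of laccase activity. Run triplicates beside single-sugar controls, keeping about 1 mU of dehydrogenase per micromole of sugar. This means tripling both enzymes in the mixture.

Take aliquots at 1, 3, 7 and 24 hours. The partly converted ones carry the answer. Determine all six compounds by HILIC with evaporative light scattering detection and individual quadratic calibrations, and verify that each sugar and its acid sum to a constant, to exclude hydrolase contamination.

With f as fractional conversion, report ln(1 − fA)/ln(1 − fB) beside the corresponding kcat/KM ratio, giving both uncertainties. If it changes over time, test added aldonic acids. For now, write that the efficiencies are similar, although longer cellodextrins may be oxidized first.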